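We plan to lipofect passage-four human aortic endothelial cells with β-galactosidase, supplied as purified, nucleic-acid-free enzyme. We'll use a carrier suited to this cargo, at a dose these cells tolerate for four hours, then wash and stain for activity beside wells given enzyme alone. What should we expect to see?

Lipid toxicity is the obvious concern, but your dose and exposure are within what the cells tolerate.

You are, however, loading living cells just before examining them, and cells can react to preparation in ways that spoil a measurement. One engineered line used for electrical recording blisters after mere pipetting, probably because of a stray mutation.

In endothelial lipofection, the troublesome reaction probably starts when plasmid DNA is sensed in the cytosol, activating the kinases TBK1 and IKKε and suppressing the transgene. That is why plasmid work benefits from little DNA and a day of the inhibitor MRT67307.

This requires foreign DNA and a gene waiting to be expressed, and your finished enzyme brings neither. Expect staining to reflect how much active protein gets in, with successful delivery showing above the enzyme-only wells. Follow the carrier's usual instructions, wash at four hours and stain, with no inhibitor.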